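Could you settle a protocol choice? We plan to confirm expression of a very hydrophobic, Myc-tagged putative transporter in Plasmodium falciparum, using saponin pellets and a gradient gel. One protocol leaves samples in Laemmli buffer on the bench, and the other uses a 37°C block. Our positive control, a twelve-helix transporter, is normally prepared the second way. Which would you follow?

You would be relying on a control to vouch for a treatment that your target may tolerate less well. Routine temperature steps spare robust things and remove marginal ones. Microsporidian spores kept frozen can still infect their usual worm host while failing in a barely susceptible one, probably because storage weakens them.

Your twelve-helix protein is like the easy host. Even 37°C can make a very hydrophobic protein undetectable while another transporter looks fine, so you could wrongly report no expression. Aggregation is the likely reason, though the evidence is slim and cooler may not always be better.

If you can run only one condition, choose the bench. Preferably, run both on your first blot. Treat the washed pellet with DNase I, since unheated lysates stay viscous, then add an equal volume of room-temperature 2× Laemmli buffer. Divide it between bench and block for about 45 minutes, load equal amounts beside identically treated untagged parasites, and keep the condition with the clearest specific band.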